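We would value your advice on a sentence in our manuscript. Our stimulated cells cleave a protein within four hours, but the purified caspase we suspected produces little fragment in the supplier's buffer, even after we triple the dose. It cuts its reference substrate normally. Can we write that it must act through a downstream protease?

Hold that sentence until you have tested the pH range your stimulated cells reach. Compare cleavage at pH 7.4, 7.0 and 6.5, including no-enzyme controls, then measure intracellular pH and match it. Your reference substrate cannot vouch for another protein. Caspase-8, for instance, looks poor on gasdermin E in standard buffer but improves substantially at 6.5, cutting at caspase-3's site, Asp270. It appears to work without caspase-3 in acidified cells. That evidence is preliminary and may not generalize, so deplete your candidates individually and put the pH in your claim.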